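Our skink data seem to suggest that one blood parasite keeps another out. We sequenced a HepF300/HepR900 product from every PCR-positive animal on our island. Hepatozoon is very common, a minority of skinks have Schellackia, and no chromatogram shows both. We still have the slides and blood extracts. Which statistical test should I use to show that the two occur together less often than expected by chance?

Ordinarily you would apply Fisher's exact test to a two-by-two infection table, but your assay could have emptied the "both" cell by itself. HepF300/HepR900 favor Schellackia over their intended target, so doubly infected skinks can read as pure Schellackia. With Hepatozoon so common, yours may well include some.

First, treat Hepatozoon as unresolved in every skink with a Schellackia read. Test those extracts using the hemogregarine-specific HEMO pair or melt-curve qPCR, calibrating melt peaks with controls and sequencing any second product. Finding gamonts on a slide also demonstrates hemogregarine infection, whereas finding none settles nothing.

Next, search all the slides for Schellackia, because a Hepatozoon read does not exclude it. Rebuild the table from every verified positive, and run Fisher's test with unresolved skinks counted first as Hepatozoon positive and then as negative.

Finally, put known mixtures through your original PCR, since the evidence for this preference is slender. Even a remaining shortage of co-infections needs cautious interpretation, as each method misses some eimeriorinids.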